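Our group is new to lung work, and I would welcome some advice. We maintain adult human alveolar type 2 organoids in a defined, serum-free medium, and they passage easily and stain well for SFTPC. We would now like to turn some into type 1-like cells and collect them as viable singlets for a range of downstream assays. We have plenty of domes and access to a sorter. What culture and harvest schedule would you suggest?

After ten days of growth, give seven days of LATS inhibition (try 10 µM TRULI) in your full expansion medium. Keep CHIR99021 and every growth factor, since AGER appears with them present. The customary combination of withdrawal and inhibitor stains impressively, but can produce vacuolated clumps that barely separate without damage. Harvest in TrypLE at 37°C, pipetting and looking every four minutes for up to half an hour. You will get type 2 cells alongside mainly transitional AGER-positive ones. Nobody should assume a particular viability gain, so count live AGER-positive singlets from trial domes.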